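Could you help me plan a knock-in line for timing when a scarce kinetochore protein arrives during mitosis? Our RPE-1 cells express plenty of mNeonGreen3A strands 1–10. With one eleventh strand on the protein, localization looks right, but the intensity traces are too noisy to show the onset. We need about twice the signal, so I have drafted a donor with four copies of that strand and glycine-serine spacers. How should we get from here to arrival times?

Hold the donor order, because four native copies will probably fall well short of doubling your signal. The likely, though unproven, cause is that they associate with each other. Delete the dispensable last aspartate and both following methionines from each repeat. Then try one or two added terminal aspartates, each with phenylalanine or tyrosine at position 12. Screen these as four-copy H2B fusions alongside the native array, normalizing to a co-transcribed fluorophore, since lone strands can conceal the problem. Knock in the winner once it roughly doubles your present tag's signal, and then record arrival times.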